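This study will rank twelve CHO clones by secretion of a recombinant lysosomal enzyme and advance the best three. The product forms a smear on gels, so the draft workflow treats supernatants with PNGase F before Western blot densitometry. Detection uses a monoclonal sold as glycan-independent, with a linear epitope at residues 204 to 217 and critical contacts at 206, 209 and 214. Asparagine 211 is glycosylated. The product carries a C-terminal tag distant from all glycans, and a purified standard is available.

Clones will be ranked by the tag signal unless the monoclonal is first shown to bind digested product. PNGase F converts glycosylated asparagine 211 to aspartate, placing a negative charge among the contacts. Detection could be lost although 211 is not itself a contact. Any remaining signal might then come from molecules never glycosylated there, favouring clones with poor site occupancy. Evidence for such failures is limited and the charge explanation is unproven, so validation will come first.

1. The standard will be divided into equal untreated, EndoH and PNGase F aliquots. EndoH preserves the asparagine and may preserve detection, although complex glycans will resist it.
2. Each aliquot will be examined by total-protein stain, tag blot and monoclonal blot. An enzyme-only lane will identify PNGase F near 35 kDa.
3. A stained, tag-positive band with weak or absent monoclonal signal will count as lost recognition and disqualify that readout. Two blank blots will prompt a transfer check, and a missing stained band will suggest protein loss.
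4. Supernatants will be quantified against identically digested standard within the linear range, normalized to viable cell number and collection time, and ranked.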